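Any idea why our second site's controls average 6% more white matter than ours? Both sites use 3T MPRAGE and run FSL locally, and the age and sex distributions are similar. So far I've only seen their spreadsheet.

Most likely it's a processing or acquisition difference, since either can produce 6%. Ask for their script, protocol and five raw T1s, and run those through your pipeline.

1. If your numbers differ from theirs, it's processing. Compare FSL versions, brain masks, FAST options, partial volume versus hard label totals, and raw versus SIENAX-normalized volumes. If they give FAST the standard MNI priors (-a), try without, since even initializing with those can shift labels from gray to white. Then rerun everyone with one script.
2. If they match, suspect acquisition. Inversion time, coil and intensity correction all shift the gray/white boundary. Scanning a few volunteers at both sites would confirm it.
3. If their gray matter is also about 6% higher, check head size and adjust for intracranial volume.

Handle any remaining offset with a site covariate or ComBat, provided your study groups are represented at both sites.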